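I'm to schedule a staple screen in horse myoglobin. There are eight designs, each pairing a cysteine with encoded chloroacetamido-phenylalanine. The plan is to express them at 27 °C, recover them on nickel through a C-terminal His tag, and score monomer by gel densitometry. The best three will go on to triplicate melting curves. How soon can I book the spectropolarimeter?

The booking depends on when I can trust the shortlist, and these proteins will go through purification carrying a group built to form covalent bonds. Whenever a sample can react during handling, its final state may reflect the handling as much as the design. Replicates won't separate the two if all take the same route.

My route is a His tag and nickel resin. In sperm whale myoglobin with this electrophile, that gives variable amounts of dimers and oligomers even at good sites, while the same designs made tag-free are mostly monomeric. Nobody knows why. For the horse protein it's only a suspicion, but if it holds, my monomer scores will be unevenly low, and I could spend the instrument time on the wrong three.

So I'll allow for cloning first, and put a TAA stop before each tag. After checking the horse protein's isoelectric point, I'll try SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, with a gradient to 500 mM NaCl. Carrying one design through both routes should show whether the problem extends to this species. I'll book the instrument for after all eight untagged proteins have been purified, incubated overnight near pH 8.5 to encourage closure, and ranked on a gel.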